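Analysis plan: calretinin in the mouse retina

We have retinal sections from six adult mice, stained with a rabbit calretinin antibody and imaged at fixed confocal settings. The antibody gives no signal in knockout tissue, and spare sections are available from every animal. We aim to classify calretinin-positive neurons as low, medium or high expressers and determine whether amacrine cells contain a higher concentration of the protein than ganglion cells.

The usual analysis would split the intensities into thirds and read them as expression levels. However, an antibody can label exactly the right cells and still rank them wrongly. If fixation or a binding partner hides its epitope in one cell type, that type may look dim with this antibody and bright with another. The error would recur in all six mice and survive normalization and percentile cutoffs. We will therefore confirm the ranking before classifying cells.

1. We will co-stain spare sections with a calretinin antibody from another host, preferably against a different epitope. We will titrate both, include single-antibody controls to detect competition, and swap fluorophores to exclude channel effects.

2. We will outline somata using an independent marker and record both background-subtracted mean intensities, A and B.

3. For cells clearly above background, we will calculate d = log2(A/median A) − log2(B/median B), using medians within each field, and plot d against soma size and cell type. A one-unit gap between types means a twofold disagreement about their relative levels. Confidence intervals will use mice as replicates. Overall correlation will not count as confirmation because it can conceal a discordant minority.

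4. We will assign classes separately with each antibody, cross-tabulate them and run the amacrine versus ganglion comparison with each. We will accept an effect if its direction agrees and the disagreement is small relative to it. This will not establish linearity.

5. If the antibodies conflict, we will neither average them nor prefer the brighter one. We will seek evidence from endogenously tagged calretinin or mass spectrometry of sorted cells, treating transcripts as indirect support.

Unconfirmed differences will be reported as labeling differences with the named reagent that may reflect detection rather than abundance. These safeguards are reasoned rather than validated, and how often such bias occurs is unknown.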